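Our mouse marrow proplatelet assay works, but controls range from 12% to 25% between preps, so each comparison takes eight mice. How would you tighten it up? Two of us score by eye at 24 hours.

I'd start with the scoring, because it's the cheapest thing to fix. Photograph preset fields, code the files, and both score the same images from a few preps. If you differ by more than about three percentage points, agree a written rule, such as at least one thin, beaded extension longer than the cell body, plus a size cutoff for the denominator. Count about 500 megakaryocytes per mouse across three wells. With only 100, sampling alone can turn a true 18% into anything from 11% to 25%.

If the spread survives that, it's probably the preps. Process each test mouse alongside a sex-matched littermate and analyse with prep day as a blocking factor. For treatments, split each mouse's cells between conditions, which usually saves the most animals.

Then hold the culture steady with one serum lot, single-use TPO aliquots, identical enrichment timing and a counted seeding density, around 5,000 megakaryocytes per well of a 24-well plate. Fill outer wells with PBS and keep plates warm and still. Image once at 8, 24 and 32 hours too, since small timing differences matter if the response is still climbing at 24.

After three or four paired runs, recalculate your group size from the paired differences. If your old experiments had same-day controls, you can estimate that gain today.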